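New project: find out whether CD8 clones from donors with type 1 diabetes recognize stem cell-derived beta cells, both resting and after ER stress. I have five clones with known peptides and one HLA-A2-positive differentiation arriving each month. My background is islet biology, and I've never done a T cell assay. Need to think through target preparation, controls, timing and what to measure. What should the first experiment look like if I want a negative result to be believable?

I'd run an overnight coculture comparing resting and stressed beta cells, each with and without cognate peptide. A negative is believable when the same targets, pulsed with even a low dose, activate the clone. First confirm that all five clones are A2-restricted, and practice on peptide-pulsed T2 cells, titrating from 1 µM to 1 pM.

Dissociate clusters gently and plate 30,000 cells per Matrigel-coated 96-well plate well. Compare vehicle, thapsigargin (start at 1 µM for five hours), IFNγ (50 ng/mL for 24 to 48 hours) and both. IFNγ matters because resting cells express little HLA. Pulse control wells for an hour with 1 µM peptide and dilutions down to the T2 detection limit, then wash everything thoroughly, since thapsigargin carryover affects T cells.

Add 30,000 T cells in triplicate, 10 to 14 days after their last restimulation and rested overnight without IL-2. After 18 hours, measure CD137 by flow and supernatant MIP-1β or IFNγ. Include T cells alone, washed targets alone, anti-CD3/CD28 and an irrelevant A2-restricted clone. In parallel wells, measure viability, C-peptide, HLA-A2, source antigen and spliced XBP1. If cells are scarce, start with your two most sensitive clones.

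Weak recognition of normal cells can trigger degranulation with little cytokine, so also measure CD107a in separate five-hour cocultures (antibody from the start, monensin after an hour). Its advantage on beta cells is uncertain, so compare readouts on your peptide dilutions.

Pulsing bypasses processing, so also include A2-positive K562 cells expressing the antigen, or primary A2-positive islets. Set each readout's threshold beforehand, such as three standard deviations above background, and repeat across three differentiations before calling a negative. Confirm positives with HLA blocking, then test killing.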